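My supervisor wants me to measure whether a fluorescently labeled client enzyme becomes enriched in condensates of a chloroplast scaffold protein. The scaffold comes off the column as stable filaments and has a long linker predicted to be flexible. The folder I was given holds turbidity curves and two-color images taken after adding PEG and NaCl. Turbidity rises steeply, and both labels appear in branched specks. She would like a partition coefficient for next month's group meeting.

A partition coefficient needs a real dense phase, and branched specks are probably clumped filaments with enzyme stuck in them. Turbidity cannot tell me otherwise. The scaffold might still condense once its subunits, and their linkers, are released.

First I will run a urea series with light scattering and circular dichroism, seeking the lowest level at which filaments disappear but the core stays folded. If there is no such window, I will drop urea. Otherwise I will pretreat the scaffold, add PEG and salt with enough urea to hold that level, and inspect for round droplets. Around 3 M is only a first guess.

Molar urea could unfold the client and would weaken condensation, so I do not want my final number from those samples. I need a scaffold mutant that cannot polymerize. If it makes droplets without urea, that supports disassembly as the explanation and gives me suitable material. I will then divide background-corrected client fluorescence inside droplets by that outside, and report the ratio as applying to the mutant in PEG.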